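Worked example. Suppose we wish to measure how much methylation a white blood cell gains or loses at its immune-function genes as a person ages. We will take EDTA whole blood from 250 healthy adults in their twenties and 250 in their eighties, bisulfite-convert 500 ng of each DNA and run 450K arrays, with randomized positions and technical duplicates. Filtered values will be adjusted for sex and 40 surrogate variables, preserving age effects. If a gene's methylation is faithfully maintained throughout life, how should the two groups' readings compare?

Whole blood is a mixture of cell types, and each array reading averages over them. That mixture changes between the twenties and the eighties: naive T cells decline, while memory cells and often myeloid cells take a larger share. Immune genes are among those whose methylation differs most between these types.

For illustration, take a site that is 90% methylated in lymphocytes and 10% methylated in myeloid cells. If lymphocytes fall from 35% to 25% of the sample, its reading falls from 38% to 30%, although no cell has changed its methylation. With 250 people per group, that would be readily detected. Randomization and duplicates cannot remove it, and surrogate variables built to preserve age effects will also preserve the age-related shift in composition.

The two groups can therefore differ clearly even at a perfectly maintained gene. To measure change within cells, we should compare sorted populations, separating naive from memory subsets, or at least adjust explicitly for measured or estimated cell proportions.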